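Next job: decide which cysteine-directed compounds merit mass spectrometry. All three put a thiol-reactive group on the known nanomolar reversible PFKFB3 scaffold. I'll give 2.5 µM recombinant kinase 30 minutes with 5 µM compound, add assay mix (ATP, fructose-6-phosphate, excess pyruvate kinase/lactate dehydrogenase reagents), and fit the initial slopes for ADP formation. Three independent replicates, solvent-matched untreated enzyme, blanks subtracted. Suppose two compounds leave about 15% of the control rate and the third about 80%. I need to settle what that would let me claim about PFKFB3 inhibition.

Your signal starts with whatever kinase remains active after preincubation. At two compound molecules per enzyme, a nanomolar binder can occupy nearly every site without forming a bond. Adding assay mix dilutes it and introduces competing ATP, but doesn't remove it, so reversible binding alone could leave 15% activity.

The active kinase then makes ADP and fructose-2,6-bisphosphate. PFKFB3's weak phosphatase activity can recycle a little sugar product, but that consumes no ADP. Contaminating ADP is used up quickly, and your blanks cover background drift.

Next, ADP passes through pyruvate kinase and lactate dehydrogenase to become NADH loss. Could leftover electrophile disable those enzymes and leave ADP unread? They miss the preincubation and meet at most a few micromolar free compound during the initial slope, with no expected affinity for its scaffold. Because they are in excess, nearly all of one enzyme's activity would have to vanish almost immediately to cut the signal by 85%. That is unlikely, so the slopes should faithfully report kinase activity.

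You could claim that two compounds inhibit PFKFB3 by about 85% under these conditions, while the third inhibits weakly, by about 20%. Send the first two for mass spectrometry. The slopes don't establish covalency, irreversibility or an IC50, and with enzyme so close to compound concentration, the two hits needn't be equally potent. Intact mass will show whether they form adducts, and peptide mapping can identify the cysteine.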